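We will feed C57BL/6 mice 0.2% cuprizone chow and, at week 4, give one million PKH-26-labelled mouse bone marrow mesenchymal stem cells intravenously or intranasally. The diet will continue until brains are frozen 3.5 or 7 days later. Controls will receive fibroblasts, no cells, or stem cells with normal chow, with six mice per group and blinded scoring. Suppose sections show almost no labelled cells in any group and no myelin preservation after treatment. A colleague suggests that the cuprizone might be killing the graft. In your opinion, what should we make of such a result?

My first thought is that the colleague's idea deserves a hearing, because the diet continues after grafting and the cells could be exposed. But to explain almost empty sections, cuprizone would have to kill nearly all of them within 3.5 days. At this dose its toxicity falls mainly on mature oligodendrocytes and develops over days to weeks, while neighbouring progenitors and microglia proliferate. I see little reason for stromal cells to be so much more vulnerable.

The stem cells are also missing in mice on normal chow, where cuprizone cannot be responsible. That comparison isn't decisive, since healthy brains lack a lesion to attract cells, but it shows that poor entry needs no toxin. Intravenous cells mostly lodge in the lungs, much of an intranasal dose is cleared or swallowed, and cuprizone leaves the blood-brain barrier largely intact.

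Could I be missing cells that did arrive? PKH-26 normally remains visible for a week, so wholesale loss seems unlikely unless the sections meet solvents or strong detergent. I would count on untreated cryosections.

I would read this as a failure of the cells to reach or persist in the brain in useful numbers by either route, with no detectable myelin benefit under this schedule. Killing by cuprizone is an unlikely explanation, and I wouldn't change the diet for it, especially as withdrawal itself promotes remyelination. The result leaves open whether cells delivered directly, or before demyelination is well advanced at week 4, could protect myelin.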